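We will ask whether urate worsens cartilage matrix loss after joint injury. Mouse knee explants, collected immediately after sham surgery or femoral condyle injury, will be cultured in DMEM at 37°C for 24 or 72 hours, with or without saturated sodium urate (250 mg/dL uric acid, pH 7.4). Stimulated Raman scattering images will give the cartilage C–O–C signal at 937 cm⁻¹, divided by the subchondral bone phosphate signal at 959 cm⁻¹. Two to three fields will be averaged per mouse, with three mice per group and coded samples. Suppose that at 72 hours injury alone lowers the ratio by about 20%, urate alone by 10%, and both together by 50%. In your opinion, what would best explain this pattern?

I first work out what independent effects would give. Retaining 80% after injury and 90% with urate predicts 72% together, so 50% is a substantial extra loss. If calling that an interaction proved wrong, what would the sham and untreated groups have missed?

My first suspect is the bone reference, because the ratio also falls when phosphate rises. To turn 0.72 into 0.50, though, the phosphate signal would need to rise by about 44%, specifically in the combined group. Already mineralised bone is very unlikely to do that in three days in DMEM. Any resorption would lower the denominator and hide cartilage loss. Provided the fields sample intact bone at comparable depths, I would dismiss this.

Then I consider the urate itself. At 250 mg/dL it is roughly 15 mM, over thirty times its solubility at physiological sodium levels, so I expect monosodium urate crystals. Could they collect on damaged cartilage and dim its signal? They would have to remove roughly another 30% of that signal while sparing the adjacent bone. That would probably require conspicuous deposits, recognisable under polarised light, and their strong Raman bands lie away from these two. I think an optical artefact is less likely than a biological effect, since these crystals readily provoke inflammation and chondrocyte damage.

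My best explanation is therefore real, greater-than-additive cartilage matrix depletion, with injury making the tissue more vulnerable to urate. Injury disrupts the surface and releases signals that prime joint cells, and urate can then amplify cytokine and protease activity, with proteoglycan probably lost first. I would describe the exposure as supersaturated, probably crystal-containing urate, because it does not establish what dissolved urate does at blood concentrations. The 937 cm⁻¹ band also includes collagen, so glycosaminoglycan release into the medium or safranin O staining would help identify the component lost.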